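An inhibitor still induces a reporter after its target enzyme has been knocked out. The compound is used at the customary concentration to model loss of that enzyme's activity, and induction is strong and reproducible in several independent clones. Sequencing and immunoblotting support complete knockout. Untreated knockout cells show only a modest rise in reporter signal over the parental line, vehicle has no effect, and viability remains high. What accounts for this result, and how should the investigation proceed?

The induction is most likely off-target, since the compound still works with its target gone. The modest rise in untreated knockouts is the better estimate of what losing the enzyme does.

Titrate the compound in parental and knockout cells, measuring enzyme activity alongside the reporter. Matching induction curves, especially above the dose needed for inhibition, would confirm this. Check the endogenous transcript and a control reporter too, because some compounds stabilise luciferase or fluoresce.

Then try a structurally unrelated inhibitor and an inactive analogue. If only active inhibitors induce, suspect a shared paralogue and knock it down.

Use the lowest dose that inhibits the enzyme, or rely on the knockout with re-expression controls if no selective window exists. Revisit conclusions based on the customary concentration.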